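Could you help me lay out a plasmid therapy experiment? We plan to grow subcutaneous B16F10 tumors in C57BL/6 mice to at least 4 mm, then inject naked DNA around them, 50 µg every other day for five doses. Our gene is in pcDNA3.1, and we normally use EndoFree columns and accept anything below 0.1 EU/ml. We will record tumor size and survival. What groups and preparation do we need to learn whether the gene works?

Most people would begin by injecting the kit-purified construct and comparing it with PBS. That can make a useless gene look effective, because empty pcDNA3.1 from this kit slows B16F10 tumors on your schedule, even below your endotoxin limit. A construct can significantly beat saline without significantly beating its own backbone.

Make identically prepared empty vector your main comparator, with PBS as a baseline. Vector further extracted with Triton X-114 has minimal antitumor activity, so take both plasmids through these steps using endotoxin-free solutions.

1. Mix Triton X-114 with ten volumes of TE, pH 8.0. Hold it for six hours at 4°C and overnight at 37°C, then keep the lower detergent layer. Do this three times.
2. Bring the kit-purified DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M.
3. Add 0.03 volumes of the equilibrated detergent, vortex, and leave on ice for 15 minutes.
4. Warm for ten minutes at 37°C and spin at 400 × g for two minutes at room temperature.
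5. Move the upper phase, which holds the DNA, to a fresh tube. Repeat from step 3 until you have done three extractions.
6. Precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, redissolve in TE, and dilute in PBS for dosing.

To check a batch, follow tumors given PBS or equal doses of its kit-only and extracted vector, since how much activity the extraction itself removes is unsettled. Read the growth curves for this. Kit-only vector does not significantly extend survival, so survival can conceal its effect.

Do not jump to CpG motifs as the explanation. A co-purified immunostimulant is possible, as is mild activity of the DNA itself. Extract both plasmids, and credit your gene only if it outperforms the extracted empty vector.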